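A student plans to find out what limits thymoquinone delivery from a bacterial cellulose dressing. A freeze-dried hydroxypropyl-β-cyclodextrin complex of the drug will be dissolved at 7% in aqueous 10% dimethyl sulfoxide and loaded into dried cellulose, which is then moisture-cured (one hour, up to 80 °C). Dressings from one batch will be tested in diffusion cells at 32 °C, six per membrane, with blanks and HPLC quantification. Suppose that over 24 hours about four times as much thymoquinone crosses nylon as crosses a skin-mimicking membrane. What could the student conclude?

To reach the receptor fluid, thymoquinone must first leave the dressing and then cross the membrane. Porous nylon offers little resistance, so transport across it mainly reflects how readily the dressing releases its drug. A skin-mimicking membrane adds a barrier that the drug must partition into and diffuse through. If release from the dressing were the slow step in both cases, changing the membrane would make little difference and the two amounts would be similar.

The curing step deserves a thought, because thymoquinone is somewhat volatile and sensitive to heat, and an hour at up to 80 °C could remove some of it. To explain the result, however, that loss would have to differ between the two groups. All the dressings come from one batch and are cured before meeting either membrane, so any loss lowers the starting dose equally. Complexation with cyclodextrin should also offer some protection. Curing could reduce the absolute amounts delivered, but it cannot account for the fourfold difference.

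The nylon result shows that the dressing can supply, within 24 hours, at least four times as much thymoquinone as passes through the skin-mimicking membrane. In other words, the amount crossing that membrane is only about a quarter of what the dressing is demonstrably able to release. With six cells per membrane and a specific HPLC assay, a difference this large should stand well clear of ordinary variation between diffusion cells.

The student could conclude that, under these conditions, delivery is limited mainly by passage into and through the skin-mimicking membrane, with release from the cellulose being the faster step. Efforts to increase delivery across that barrier should therefore concentrate on improving permeation, since faster release alone would add relatively little.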